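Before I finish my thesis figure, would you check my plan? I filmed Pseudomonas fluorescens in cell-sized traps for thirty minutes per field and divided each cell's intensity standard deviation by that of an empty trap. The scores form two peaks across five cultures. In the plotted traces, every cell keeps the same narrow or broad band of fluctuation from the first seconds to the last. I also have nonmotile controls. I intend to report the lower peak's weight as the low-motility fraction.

Go ahead and fit two Gaussians to your whole-recording scores, taking the lower component's weight as the low-motility fraction.

That estimate runs high when individual trapped cells alternate between vigorous motion and extended slow periods. Able swimmers then land in the lower peak because of when they were filmed, and you would need sliding-window amplitudes to pick out the ones that remain slow. Your traces already settle this, because every cell holds one amplitude for half an hour. A single score represents each cell well.

Fit each culture separately and overlay the curves on its histogram. Get a confidence interval by drawing cultures, and cells within cultures, with replacement and repeating the fit. Show the nonmotile controls on the same axis and say how many low-scoring cells are indistinguishable from them, while keeping those cells in the count.

In the caption, give the trap dimensions and recording length, and include a few representative traces. Describe the quantity as motion under confinement, because the ratio is not a calibrated swimming speed.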